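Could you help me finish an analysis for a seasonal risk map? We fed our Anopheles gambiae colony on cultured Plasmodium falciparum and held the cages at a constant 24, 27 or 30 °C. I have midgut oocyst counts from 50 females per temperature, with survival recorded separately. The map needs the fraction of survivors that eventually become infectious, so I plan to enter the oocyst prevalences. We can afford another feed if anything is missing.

Your plan is reasonable at 24 and 27 °C, where nearly every oocyst-positive mosquito develops gland sporozoites. Above 28 °C, however, established infections increasingly fail, and your 30 °C entry could be roughly seven times too high.

Enter O × C instead, where O is oocyst prevalence and C is the probability that an oocyst-positive mosquito ever becomes gland-positive.

1. For now, use C near one for the cooler cages and about one in seven at 30 °C, propagating uncertainty in both factors. The hot value rests on thin laboratory evidence, so spend your extra feed checking it.
2. Hold cages at 28, 29 and 30 °C. Count oocysts, then dissect 10–60 females daily for sporozoites until prevalence levels off, taking the largest samples from the hottest cages.
3. At each temperature, fit both datasets jointly. Treat gland positives as binomial with probability O × C × F(t), where F(t) is the fraction of successful infections mature by day t.
4. Check C against plateau gland prevalence divided by oocyst prevalence.

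Keep mortality separate, and remeasure before applying these values to wild mosquitoes under fluctuating temperatures.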